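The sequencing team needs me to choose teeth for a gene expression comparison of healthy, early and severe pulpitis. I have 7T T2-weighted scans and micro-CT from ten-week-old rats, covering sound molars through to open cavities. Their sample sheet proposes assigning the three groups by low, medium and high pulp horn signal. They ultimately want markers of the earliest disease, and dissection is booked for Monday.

Those bins would scramble the gene list. Healthy horns are nearly always bright, moderate caries looks similar, and the "healthy" low bin could collect severely inflamed, exposed pulps. Worsening inflammation widens the brightness without detectably lifting its peak.

I'll group by micro-CT depth, then compare adjacent slices with age-matched sound teeth. Horn-only signal is indistinguishable from normal, coronal spread suggests advancing inflammation, and focal darkness at an exposure suggests severe disease. These readings are only lightly validated, so I'll reserve matching teeth for histology, which must also confirm our early category.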